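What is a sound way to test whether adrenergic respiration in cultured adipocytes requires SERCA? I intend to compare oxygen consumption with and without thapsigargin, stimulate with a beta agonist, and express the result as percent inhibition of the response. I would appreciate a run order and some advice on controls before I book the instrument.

**Best answer:** Start recording before you add thapsigargin, so that every well has a drug-free baseline. The full procedure is as follows.

1. Measure resting oxygen consumption, then inject thapsigargin or vehicle into wells on the same plate.
2. Keep reading for an hour and note the new baseline.
3. Add the agonist and measure the peak.
4. Work out peak minus original baseline and peak minus new baseline, comparing each with vehicle.
5. Give parallel wells FCCP. Matching peaks tell you less if both sit at maximal respiratory capacity.
6. Knock down SERCA2 (Atp2a2) for 72 hours, confirm that expression falls, and measure the response again.
7. Separately, test it after an hour of 20 μM BAPTA-AM, confirming that intracellular calcium is buffered. Read this alongside the knockdown, for which another isoform could compensate.

Why can ordinary pretreatment show inhibition when the peak hasn't fallen? The drug moves the number you subtract. In primary mouse UCP1-knockout brown adipocytes, thapsigargin increases resting respiration without reducing the isoproterenol peak, so whatever the baseline gains comes straight off the calculated response. That happens with an hour at 5 μM followed by 100 nM isoproterenol, in 25 mM glucose and 2% fatty acid-free albumin. It may or may not carry over to other cells, doses and media, and step 2 will tell you about yours.

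Using the original baseline doesn't wholly solve the problem, because extra drug-induced respiration could conceal the loss of a SERCA-dependent portion. That is the reason for the last two steps.

Let the trace decide your next move. With a steady baseline, use either calculation. With a lower peak, rule out toxicity and confirm dependence independently. With a higher baseline and an intact peak, report both calculations, and conclude against a major SERCA role if the response also survives knockdown and chelation.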